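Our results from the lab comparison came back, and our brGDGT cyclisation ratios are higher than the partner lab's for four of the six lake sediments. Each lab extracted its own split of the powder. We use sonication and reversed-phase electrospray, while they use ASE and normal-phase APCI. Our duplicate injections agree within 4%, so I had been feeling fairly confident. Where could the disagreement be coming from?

My best bet is the measurement rather than the extraction. Your 4% shows that injections repeat well, but says nothing about bias in either lab.

Electrospray and APCI can weight compounds differently, and electrospray is more affected by adduct formation and suppression. Recalculate with protonated, ammonium and sodium ions summed, then rerun two discrepant samples diluted fivefold and tenfold. If the ratios fall, your large acyclic peaks were probably suppressed or saturated, so dilute or clean up on silica.

Next comes peak assignment. The common brGMGTs have exactly the masses of Ib, IIb and IIIb, and could inflate your cyclic peaks if integrated with them, whereas normal phase separates them well. Depending on your gradient, brGMGT-1a can elute just after Ia, sometimes as a double peak, and pass for Ib. Check your Ib peak by MS/MS, since Ib readily loses a whole alkyl chain and the bridge suppresses that loss. Check whether the four discrepant sediments are richest in brGMGTs. Also confirm that both labs use the same equation and isomers, since C18 usually merges the 5- and 6-methyl forms that they may report separately.

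Extraction differences or uneven splits are less likely, as these usually affect yields more than ratios.

The deciding test is to swap extracts from two discrepant samples and one that agreed. An offset that follows the instrument is analytical, while one that follows the extract points to preparation or the powder. If an analytical offset persists, cross-calibrate with shared extracts before applying APCI-based calibrations.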